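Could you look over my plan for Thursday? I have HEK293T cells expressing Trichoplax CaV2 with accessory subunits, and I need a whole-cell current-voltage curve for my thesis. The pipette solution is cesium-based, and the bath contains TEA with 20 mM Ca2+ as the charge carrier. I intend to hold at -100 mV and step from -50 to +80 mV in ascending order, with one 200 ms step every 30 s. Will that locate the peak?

Each point on such a curve comes from a separate pulse, so the channel must stay equally responsive throughout. With Trichoplax CaV2, that fails in Ba2+, where currents shrink pulse by pulse despite long rests unless each step directly follows 50 ms at -200 mV. Your charge carrier is Ca2+, in which this channel is stable at 30 s intervals, so run the protocol as written. Subtract leak, plot each sweep's peak current against voltage, and read off the largest inward value, which should fall near +20 mV.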